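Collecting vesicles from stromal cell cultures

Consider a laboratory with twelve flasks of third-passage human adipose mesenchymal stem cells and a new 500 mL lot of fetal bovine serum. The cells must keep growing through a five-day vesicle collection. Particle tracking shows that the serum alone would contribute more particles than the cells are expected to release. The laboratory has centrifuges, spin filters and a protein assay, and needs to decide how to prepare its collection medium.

A choice based only on the cleanest blank would favor 100 kDa ultrafiltration, and the resulting yield could be that of an undernourished culture. The filtrate keeps little more than a tenth of the serum protein and about half the TGFβ activity. Growth can slow at 5% serum, and sometimes at 10%, with no fall in viability.

Precipitation with polyethylene glycol (PEG) is the better starting point. It removes nearly as many particles while preserving about half the protein.

1. Make a sterile 50% w/v solution of PEG 6000.
2. Add it to serum to reach 10%. For a final percentage c, the stock volume is the serum volume × c/(50 − c). Thus 200 mL of serum takes 50 mL.
3. Hold the mixture at 4°C overnight.
4. Pellet the precipitate at 1,500 × g for 30 minutes.
5. Sterile-filter the supernatant and include it in medium at 5%. This supplies 4% original serum and at most 0.5% PEG.

Qualify each lot by dividing percent particle removal by percent protein loss, expecting a value near two. If too many particles remain, try 10–16% PEG and adopt the lowest level that suffices, since higher levels sacrifice more protein.

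The essential check is a cell count over all five days against dilution-matched untreated serum. At harvest, process conditioned and cell-free media identically. The difference between their particle counts estimates yield, and the ratio indicates purity, although both counts include lipoproteins and aggregates.

The procedure has support from only one laboratory and one cell type, at 5% supplementation. The influence of residual PEG on vesicles is untested, so functional assays need both cell-free and PEG-only controls. Where PEG is unacceptable, dilute serum to 25% and ultracentrifuge it at 120,000 × g for 18 hours, accepting a higher bovine background.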